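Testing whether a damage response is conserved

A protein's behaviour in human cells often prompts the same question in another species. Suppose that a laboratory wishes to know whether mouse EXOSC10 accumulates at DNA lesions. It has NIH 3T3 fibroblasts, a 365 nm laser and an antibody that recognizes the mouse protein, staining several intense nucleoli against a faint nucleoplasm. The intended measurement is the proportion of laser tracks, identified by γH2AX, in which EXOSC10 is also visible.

A protein distributed in this way should be released into the nucleoplasm before the damage is made. Otherwise the nucleoli overwhelm a faint track, and probably retain most of the molecules that could enter it. A failure of detection could then be mistaken for a difference between species.

Release is achieved by inhibiting ribosomal RNA synthesis with 40 nM actinomycin D, about 50 ng/mL, for one hour. The concentration is critical. At this level the drug acts preferentially on RNA polymerase I. Much higher levels also inhibit polymerase II, whose activity EXOSC10 recruitment appears to require, and so suppress the response being sought.

The benefit is known only qualitatively, from HeLa cells, so work in mouse cells begins with a pilot. Treat unirradiated cultures for an hour with doses around 40 nM, and choose the lowest that weakens nucleolar staining and strengthens nucleoplasmic staining. Use ethynyl uridine incorporation to verify that nucleoplasmic transcription persists. Because the drug is an intercalator and causes nucleolar stress, examine the γH2AX background as well.

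For the measurement itself, incubate the fibroblasts overnight in 10 µM BrdU. Add the chosen dose one hour before each dish reaches the laser, staggering the dishes and maintaining the drug through any medium change. Irradiate a drug-free dish alongside them. Fix at 30 minutes, with earlier samples if desired, and co-stain for EXOSC10 and γH2AX. Determine the percentage of γH2AX tracks positive for EXOSC10 in 20–30 cells per preparation, over three experiments. Any groups being compared, including mouse and human cells, must have equivalent nucleolar release.

The result shows whether the protein can be recruited once it is available. Its intensity and kinetics need not match those of unperturbed cells, and assays of repair efficiency or of downstream factors such as RPA and RAD51 should be performed without the drug.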